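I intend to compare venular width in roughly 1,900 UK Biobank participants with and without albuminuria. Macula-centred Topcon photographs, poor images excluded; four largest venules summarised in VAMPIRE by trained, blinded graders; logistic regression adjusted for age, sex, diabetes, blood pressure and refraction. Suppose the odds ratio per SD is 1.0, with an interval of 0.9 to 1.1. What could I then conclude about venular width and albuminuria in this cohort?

A null result is only as informative as the measurement behind it, so I would first consider whether graders could get different widths from the same photograph. They will differ somewhat in vessel selection and in correcting the software. Because they are blinded, those differences should be unrelated to albuminuria, provided cases and controls are spread across graders, and would pull an association towards 1 rather than create one.

The size of that pull can be estimated. For an exposure expressed per SD, the log odds ratio shrinks roughly by the square root of the reliability. Trained graders summarising four large venules with semi-automated software on acceptable images should achieve roughly 0.8 or better. At 0.8, your interval would correspond to about 0.89 to 1.12 for error-free width, and even at 0.6 it would be about 0.87 to 1.13. For a true odds ratio of 1.3 to be diluted to your upper limit of 1.1, reliability would have to fall to about 0.13, which is implausible here.

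Ocular magnification could also blur the comparison, since widths in pixels depend partly on the eye's optics. Adjusting for refraction removes much of this, and the remainder is unlikely to oppose a real association strongly enough to cancel it.

You could therefore conclude that venular width shows no evidence of an association with albuminuria in these participants after adjustment for age, sex, diabetes, blood pressure and refraction. This is a reasonably precise null: the data are compatible with about 10% lower to 10% higher odds per SD, and argue against a moderate or large linear association. Report the interval, since smaller effects remain possible, and frame the finding as cross-sectional and applying to participants with gradable photographs.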